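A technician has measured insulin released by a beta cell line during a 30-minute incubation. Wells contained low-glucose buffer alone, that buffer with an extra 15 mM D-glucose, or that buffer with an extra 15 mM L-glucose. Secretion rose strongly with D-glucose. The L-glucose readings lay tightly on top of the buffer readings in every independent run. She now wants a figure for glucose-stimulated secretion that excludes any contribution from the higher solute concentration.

Subtracting the L-glucose mean is standard, but it removes real glucose effects whenever both forms trigger them. Assuming additivity, L = baseline + osmotic effect + shared glucose effect, and D adds a stereospecific effect to that sum. Thus, when L departs from baseline, equimolar sorbitol is needed to tell the two added terms apart. Here L sits tightly at baseline, so, barring chance cancellation, both are negligible and subtraction loses nothing. She should calculate D − L for each run and report the mean, with its confidence interval, as glucose-stimulated secretion.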